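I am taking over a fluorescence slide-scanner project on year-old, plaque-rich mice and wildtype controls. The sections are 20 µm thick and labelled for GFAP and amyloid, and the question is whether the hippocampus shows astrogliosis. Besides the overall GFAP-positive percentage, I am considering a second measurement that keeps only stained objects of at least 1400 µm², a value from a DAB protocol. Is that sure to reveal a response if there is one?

A regional total can conceal parts moving in opposite directions. In plaque-rich mice, large GFAP clusters can gain area while overall coverage sinks below wildtype, so without the second measurement I could miss focal gliosis.

But no, it isn't sure to work. That cutoff belongs to 40 µm DAB sections at 10×, and objects may join up differently in my thinner fluorescent ones. Findings also vary between labs, so I must establish the direction of each measure here.

Working blind on sections stained together, I'll apply one threshold and measure coverage before and after size-filtering that same mask. Each mouse gets both values for the whole hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare. I'll start with 700, 1400 and 2800 µm² at three neighbouring thresholds, and use overlays to see what survives. Wildtype signal passes such filters too, so I'll check the clusters against the amyloid channel.

If the direction flips with the settings, I'll work on the segmentation or staining first. If clustered coverage stays above wildtype, I'll report focal astrogliosis and show both measures.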